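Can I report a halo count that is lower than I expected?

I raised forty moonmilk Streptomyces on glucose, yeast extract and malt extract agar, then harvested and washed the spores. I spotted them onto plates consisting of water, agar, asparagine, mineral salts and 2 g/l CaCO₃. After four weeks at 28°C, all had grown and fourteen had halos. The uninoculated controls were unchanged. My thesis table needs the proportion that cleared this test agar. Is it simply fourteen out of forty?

A hasty verdict would blame glucose for your low count and send you off to repeat a sound assay. Glucose can indeed suppress carbonate clearing by cave Streptomyces when it is an ingredient of the minimal test agar. A screen run entirely on such plates can miss most dissolvers, and its negatives need retesting without sugar.

Your glucose, however, was in the medium used to raise the spores. You washed them, and the colonies you scored grew for four weeks on agar with no added sugar. There is no glucose to remove from that assay.

So yes, report 14/40, or 35%, as the proportion clearing this medium. Give the recipe, including asparagine as the nitrogen source, along with the time and temperature. State that all isolates grew and that the controls remained cloudy. List the other twenty-six as showing no detectable dissolution under those conditions.

There is no expected percentage that your collection has to match, so apply no correction. Just keep the table heading specific to this agar, since the count does not describe other media or activity in the moonmilk.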